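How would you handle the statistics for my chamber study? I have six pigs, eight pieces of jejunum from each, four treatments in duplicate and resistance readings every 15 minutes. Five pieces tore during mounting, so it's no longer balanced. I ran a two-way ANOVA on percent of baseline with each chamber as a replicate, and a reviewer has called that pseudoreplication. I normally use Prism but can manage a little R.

The reviewer is right, because pieces from one pig aren't independent. I'd use a mixed model, which accommodates the missing pieces and recognises that you have six animals.

1. Arrange one row per reading, with pig, unique piece ID, treatment, time and resistance. Put baseline in its own column and keep only post-treatment rows, since adjusting for baseline generally works better than dividing by it.

2. Load lmerTest and emmeans, make time a factor, and run `fit <- lmer(log(resistance) ~ log(baseline) + treatment*time + (1|pig) + (1|pig:treatment) + (1|piece), data=d)`.

3. Check the residuals. Neighbouring readings are often correlated, in which case refit in nlme with the same nesting and corAR1.

4. Use emmeans for Dunnett comparisons against control, reporting ratios with 95% confidence intervals.

If you only need the overall treatment effect, Prism is perfectly defensible. Calculate one summary per piece, such as area under the curve, then average duplicates, using the survivor where one tore. Run repeated measures one-way ANOVA matched by pig, or the mixed-effects option if any pig lost both duplicates.

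Either way, plot the individual pigs and tell the reviewer that you analysed 43 pieces from six animals, with five lost before treatment.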